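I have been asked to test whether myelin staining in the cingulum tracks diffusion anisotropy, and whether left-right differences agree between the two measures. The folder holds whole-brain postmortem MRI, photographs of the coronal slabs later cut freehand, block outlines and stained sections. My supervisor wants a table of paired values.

These photographs come from pushing a knife through a pliable brain, whose fissure can gape while the halves probably slide past each other. One face may therefore show two MRI levels. If I force a smooth sheet through both, I could pair stains with the wrong voxels and manufacture asymmetry.

So the table waits on registration. I will mask each hemisphere in 3D and align the photograph to each separately, matching MIND descriptors, which capture local self-similarity. After rigid, affine and in-plane stages, I will move about 32 control points in all three directions simultaneously. I need around 7 mm of depth freedom, or sideways warping may disguise depth errors.

My blocks are medial, so I will join the mappings with T = wT_left + (1 − w)T_right, easing w from one to zero over a band that aligns the callosum without folds. That choice is unvalidated, so I will check independent landmarks.

Sections come from beneath the face, so I will refine each linearly against MRI within about 2 mm of depth before extracting values.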